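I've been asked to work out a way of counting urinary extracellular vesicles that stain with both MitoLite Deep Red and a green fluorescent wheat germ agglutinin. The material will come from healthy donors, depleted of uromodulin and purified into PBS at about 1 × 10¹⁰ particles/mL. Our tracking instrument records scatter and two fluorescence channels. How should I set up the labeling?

Uromodulin filaments are the familiar nuisance in urine, but they will already have been removed. I'm more interested in the fact that I'll be loading two probes onto something only about a hundred nanometres wide. At such close quarters, one could bar the other's entry or quench it, even though they recognise different things.

My glycan probe is a lectin, and another lectin, concanavalin A, can all but eliminate MitoLite detection when added at the same time. With the mechanism unresolved, I can only suspect wheat germ agglutinin of doing likewise. If it does, I'll undercount both MitoLite positives and double positives.

I'll borrow the order that helps with concanavalin A, and test it. After titrating each probe, I'll put 1 µL of MitoLite into 10 µL of vesicles, guess at an hour in the dark at room temperature, and add 1 µL of lectin without washing. At two hours I'll dilute to 1 mL. Matched aliquots will get no probe, each alone, or both at once. For each channel I'll calculate retention, the positive fraction with two probes divided by that with one. I'll accept simultaneous addition only if both retentions are within replicate variation of 100%.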